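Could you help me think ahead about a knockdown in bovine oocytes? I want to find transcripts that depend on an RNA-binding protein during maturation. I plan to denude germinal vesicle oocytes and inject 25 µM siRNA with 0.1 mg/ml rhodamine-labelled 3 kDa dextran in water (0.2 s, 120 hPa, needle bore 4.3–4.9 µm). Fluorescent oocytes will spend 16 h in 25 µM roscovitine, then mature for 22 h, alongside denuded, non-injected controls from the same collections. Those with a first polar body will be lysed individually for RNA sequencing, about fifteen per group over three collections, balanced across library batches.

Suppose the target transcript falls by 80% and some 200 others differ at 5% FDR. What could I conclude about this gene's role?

I first ask what separates the two groups. Both are denuded, held in roscovitine and matured, so those treatments are shared. Only one, however, is punctured and receives water, dextran and concentrated siRNA. A bore approaching 5 µm makes a substantial wound, and the injection can cause calcium entry, cytoplasmic leakage and osmotic stress.

Could that account for 200 transcripts? Oocytes become largely transcriptionally silent, which limits a conventional stress response, but maturation involves extensive deadenylation and RNA decay. Modest changes in their timing could shift hundreds of measured abundances, particularly with oligo(dT)-based libraries. Selecting polar bodies removes gross failures without equalising those processes. I therefore think injection could explain a substantial share of the list, and the FDR offers no protection against a real effect of the procedure.

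I also wonder about off-target silencing. An injection of roughly 10 pL would leave a few hundred nanomolar siRNA in the oocyte, enough to make this credible, although weak microRNA-like repression in oocytes makes it my lesser concern. Finally, an 80% fall in RNA need not deplete a stored maternal protein within 38 hours.

I would conclude that the target transcript was reduced and that the injection treatment as a whole altered about 200 others. I could not yet say that they depend on this gene. I would make the main comparator oocytes injected identically with non-targeting siRNA and dextran, confirm protein loss, and trust changes reproduced by a second independent siRNA or reversed by an siRNA-resistant mRNA.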